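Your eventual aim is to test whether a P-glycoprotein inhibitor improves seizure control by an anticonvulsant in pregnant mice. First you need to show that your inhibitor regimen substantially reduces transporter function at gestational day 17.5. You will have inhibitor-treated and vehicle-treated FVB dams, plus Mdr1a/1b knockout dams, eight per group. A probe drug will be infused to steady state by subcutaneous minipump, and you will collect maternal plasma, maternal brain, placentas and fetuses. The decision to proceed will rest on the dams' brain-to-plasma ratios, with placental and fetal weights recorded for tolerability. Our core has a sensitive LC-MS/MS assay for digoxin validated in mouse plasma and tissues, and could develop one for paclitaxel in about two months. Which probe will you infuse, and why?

Your decision rests on the mother's brain-to-plasma ratio, so the probe must report P-glycoprotein activity at an adult mouse's blood-brain barrier. Digoxin suits that job. The transporter strongly excludes it from brain, and losing the transporter should raise the ratio manyfold, leaving room to see partial inhibition.

What differs from the usual application is late pregnancy, so let us see whether that breaks anything. Pregnancy changes clearance and distribution volume, and the inhibitor may slow elimination too. At steady state, however, dividing by plasma concentration largely cancels those changes. Lower plasma protein could shift the free fraction, but digoxin is only modestly bound, and all three groups are equally pregnant.

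Pregnancy can also bring endogenous substances that resemble digoxin to an antibody. Those are a problem for immunoassays, whereas your core identifies the drug by chromatography and mass.

The placenta deserves a thought, because fetal exposure reflects other transporters, passive leak and fetal genotype as well. If fetal accumulation were your deciding measurement, I would examine the choice of probe more closely. Here the placentas and fetuses are weighed for tolerability, and their transport does not determine the maternal brain ratio.

Other carriers may handle digoxin at the brain too, but I expect P-glycoprotein to dominate, and the knockouts show what complete loss of function looks like. Paclitaxel would offer no clear gain for its two-month delay. It is heavily protein bound, awkward to keep dissolved in a pump, and often formulated with solubilisers that can themselves inhibit the transporter. As a cytotoxic drug, it could also confound your fetal and placental weights.

I would infuse digoxin and judge the regimen by how far it moves the ratio from the vehicle value towards the knockout value. Keep the dose as low as your assay comfortably allows in vehicle brains, because knockout and inhibited dams will accumulate more in the brain and could suffer neurotoxicity. I am confident in this choice, since nothing about these pregnancies is likely to undermine the measurement you are relying on.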